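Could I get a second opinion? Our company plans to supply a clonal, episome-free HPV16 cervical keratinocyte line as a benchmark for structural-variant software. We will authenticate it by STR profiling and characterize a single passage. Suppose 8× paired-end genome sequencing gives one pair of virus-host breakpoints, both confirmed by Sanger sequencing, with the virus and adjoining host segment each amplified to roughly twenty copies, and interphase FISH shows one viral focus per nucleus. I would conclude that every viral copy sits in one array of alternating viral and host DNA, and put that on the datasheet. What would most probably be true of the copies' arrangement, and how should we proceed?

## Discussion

One breakpoint pair, with virus and flanking host amplified equally, suggests that an integrated unit was copied together with its neighbouring DNA. Circles of viral and host DNA would give the same junctions, but I would expect those to produce several foci varying between nuclei. A consistent single focus favours one chromosomal site.

Does that establish that every copy alternates with host DNA? At 8× coverage, a junction present once in a diploid genome gets only about fourfold coverage, so it could easily be missed while the repeated junctions stand out. Sanger sequencing confirms only those already found. A lone viral copy elsewhere could also escape FISH. And adjacent head-to-tail viral genomes create no new junction against a circular viral reference, while two estimates of roughly twenty cannot exclude a few such units.

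Then I consider what the array does during culture. Long, nearly identical repeats recombine with one another, gaining, losing and rearranging units, and the E6 and E7 they express promote genomic instability. A clonal origin therefore does not ensure uniform repeats or uniform cells. STR profiling would see none of this, and one passage cannot describe later ones. For a benchmark this matters, since software that detects a real minor junction would be scored as wrong.

I think it most probable that the bulk of the copies lie in one chromosomal tandem array of viral and host DNA, with a real chance of irregular units. I am fairly sure of the single main locus, but the claim about every copy is unsupported. I would sequence the distribution lot deeply with ultralong reads to resolve unit structure and rare junctions, and tie the benchmark to DNA or frozen cells from that same lot. Until then, the datasheet should report the two confirmed junctions, approximate copy number and single focus, describing the array as inferred.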